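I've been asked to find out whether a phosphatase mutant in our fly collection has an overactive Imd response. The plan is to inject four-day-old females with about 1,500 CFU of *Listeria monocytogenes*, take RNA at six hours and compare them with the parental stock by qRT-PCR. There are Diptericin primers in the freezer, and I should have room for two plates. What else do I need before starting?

I need *Attacin D* primers. If this phosphatase behaves like Pirk or Pickle, the freezer primers will tell me it does nothing. In females at this dose and time, losing either regulator pushes *AttD* above infected wild type and leaves both Diptericins where they were. *AttD* also depends on Imd alone after *Listeria*, so Toll input won't conceal a Pickle-like effect. I'll make it my main measurement.

I also need *pirk* mutant flies, because labs get different results on this and I should check that the readout works at my bench. That makes three genotypes, each injected and unchallenged, in three independent replicates. I'll run *AttD*, *DiptA*, *DiptB* and *RpL32* from the same cDNA, normalize to *RpL32*, and set the infected parental stock to one.

I'll look at *pirk* first. If nothing rises there, I'll adjust the dose, timing or transcript and rerun. If *AttD* rises there and in the phosphatase mutant, I'll cross the mutant to a deficiency to rule out background, even if its Diptericins are flat.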